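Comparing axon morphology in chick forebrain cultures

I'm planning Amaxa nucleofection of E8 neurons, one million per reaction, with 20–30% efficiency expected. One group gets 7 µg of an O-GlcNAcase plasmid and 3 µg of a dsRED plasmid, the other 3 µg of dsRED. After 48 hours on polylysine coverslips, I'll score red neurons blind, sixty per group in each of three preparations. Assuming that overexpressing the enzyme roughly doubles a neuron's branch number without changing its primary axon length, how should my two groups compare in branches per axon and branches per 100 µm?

Following the DNA from the cuvette onwards, I first ask whether a red neuron will also contain the enzyme plasmid. The two plasmids are mixed before the pulse, and a permeabilised cell takes up many copies, so their entry is strongly correlated. The 20–30% efficiency describes how many cells are transfected, and is not an independent chance for each plasmid. With the enzyme plasmid in excess by mass, I would roughly expect 80–95% of red cells to carry both. That turns a true doubling into a 1.8- to 1.95-fold increase. Co-expression would have to fall to half just to reduce it to 1.5-fold, which is unlikely.

Next I consider which cells survive to be scored. One group receives 10 µg of DNA and the other 3 µg, so the heavier load could kill more cells or dim the marker. Dead cells mainly reduce the pool from which you choose sixty, and even substantial losses from a million should leave plenty. To conceal a doubling, the extra DNA would have to halve branching or branch visibility in the survivors, which seems unlikely at these loads. Adding 7 µg of empty vector to the control would still be a tidy improvement.

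Finally, I follow the branches into the calculation. Dividing by primary axon length preserves the fold change because that length is unchanged. Dividing by total arbor length would shrink it, because the new branches would also enlarge the denominator.

I expect your O-GlcNAcase group to show close to twice as many branches per axon and close to twice as many per 100 µm of primary axon, probably about 1.8- to 2-fold for both. For example, one branch on a 200 µm axon would become about two, taking the density from 0.5 to about 1 per 100 µm.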